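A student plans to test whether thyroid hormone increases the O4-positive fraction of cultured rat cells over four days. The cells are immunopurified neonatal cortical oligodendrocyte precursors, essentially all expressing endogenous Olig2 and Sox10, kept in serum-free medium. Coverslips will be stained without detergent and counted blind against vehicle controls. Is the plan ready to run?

Model answer: Detergent could strip the lipid antigen that O4 recognises, but none is used. A subtler question is whether one marker can be trusted to represent a cell type. It fails when another population in the dish also carries it. In adipose stromal cultures, forced Sox10 creates such a population, O4-positive but incompletely converted, so conversion must be scored by myelin-associated glycoprotein and shape, no earlier than three to four weeks.

These cultures have no such population. The cells are independently identified as oligodendrocyte lineage, and their Sox10 is their own. Gaining O4 is a normal step in their development.

The plan is ready. The student should stain on day four, divide O4-positive cells by intact nuclei, and compare hormone with vehicle across independent preparations.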